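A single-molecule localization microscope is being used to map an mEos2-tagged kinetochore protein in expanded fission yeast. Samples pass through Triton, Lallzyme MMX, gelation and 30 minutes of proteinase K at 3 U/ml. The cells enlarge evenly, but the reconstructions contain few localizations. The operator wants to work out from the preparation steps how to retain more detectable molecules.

The natural first move is to inhibit proteases in the wall enzyme. To see why that backfires, consider what a faithful localization requires.

First, the cell must swell with the gel. Schematically, L + K ≥ H, where L is proteolysis from Lallzyme, K is that from proteinase K, and H is the amount needed for homogenization. Because K was minimized to spare mEos2, the sum barely clears H. Removing L leaves cells compact or warped, however precisely molecules are localized.

Second, the tag must survive. Detectable molecules scale as N = N₀ × w × g × k, where N₀ is the number after fixation and the other terms are survival through wall treatment, gelation and proteinase K.

The solution is therefore to raise w and g while retaining L. Raise w by eliminating detergent before uninhibited Lallzyme. Raise g with 0.05% fresh glutathione, which scavenges radicals. Hold proteinase K at 3 U/ml, verified by a casein assay.

This model is inferred from sparse evidence. Confirm fivefold enlargement of cells and nuclei, and retitrate proteinase K whenever wall treatment changes.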